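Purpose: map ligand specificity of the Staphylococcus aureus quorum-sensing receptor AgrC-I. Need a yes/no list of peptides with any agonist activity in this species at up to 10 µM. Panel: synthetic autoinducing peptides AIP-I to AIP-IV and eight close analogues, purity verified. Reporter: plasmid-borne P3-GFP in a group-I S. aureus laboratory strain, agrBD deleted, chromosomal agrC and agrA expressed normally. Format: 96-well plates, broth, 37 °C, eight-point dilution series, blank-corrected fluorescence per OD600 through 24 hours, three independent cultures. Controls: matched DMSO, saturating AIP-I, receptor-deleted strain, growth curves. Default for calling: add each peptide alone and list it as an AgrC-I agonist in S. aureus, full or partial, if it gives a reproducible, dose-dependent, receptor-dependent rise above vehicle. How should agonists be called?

Your rule works if a rise in fluorescence reflects the peptide acting through AgrC-I, and if a peptide that activates the receptor in S. aureus has a fair chance of producing that rise.

The first condition is well covered. Deleting agrBD removes endogenous AIP, so a peptide cannot score by altering the cells' own signal production. The receptor-deleted strain exposes fluorescence or P3 activation arising by another route, while matched DMSO and growth curves cover solvent effects and ratios inflated by poor growth. Verified purity addresses contaminating peptide.

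The second deserves more thought, because you want any agonist activity and weak partial agonism depends on the system reading it. A peptide can look silent where receptor is scarce and active where it is overproduced. That would matter in a foreign host or an engineered expression system, but your claim concerns S. aureus, and you have normally expressed chromosomal agrC and agrA in that species. Activated AgrA can still raise receptor and regulator levels through P2, and the plasmid reporter accumulates GFP. The deletion removes amplification through newly made AIP-I, which would otherwise obscure the test peptide's own action. An overexpressing strain might reveal slight additional efficacy, but under conditions less relevant to your list.

A response could also be missed through timing or dose. Thiolactones can hydrolyse in warm broth, but signalling begins within minutes and you read throughout 24 hours, so an early response should be recorded. The dilution series should likewise reveal activation that falls away at the highest concentration, and anything requiring more than 10 µM lies outside your question. Saturating AIP-I shows that each culture can respond.

Finally, some silent peptides will probably bind and block the receptor, as expected for AIP-II and AIP-III. Competition against AIP-I would distinguish those from nonbinders, but both belong under "no" on an agonist list. A partial agonist that also inhibits AIP-I would still be scored by its own rise above vehicle.

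Use your default as planned. Add each peptide alone, and call it an agonist, full or partial, if it gives a reproducible, dose-dependent, receptor-dependent rise above vehicle at up to 10 µM.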